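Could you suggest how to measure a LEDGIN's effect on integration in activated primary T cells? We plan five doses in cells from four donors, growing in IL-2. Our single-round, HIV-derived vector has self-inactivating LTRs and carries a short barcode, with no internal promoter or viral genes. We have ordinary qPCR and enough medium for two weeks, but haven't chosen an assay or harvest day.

Growing cells before counting an insert can mislead if its carriers multiply more slowly in one arm than in another. With HIV reporters that express viral genes, untreated infected cells appear to be outgrown, while LEDGIN-silenced proviruses persist. Waiting can then flatten or invert the dose-response, so those experiments need Alu-LTR qPCR around day 3, repeated around day 7.

That bias depends on a cost of expression which the drug relieves. Your vector has no viral genes to express and nothing to drive a payload, so silencing offers treated cells no such relief.

Use the customary approach. Keep the cells dividing for ten to fourteen days to dilute unintegrated DNA, then measure vector copies by qPCR against a single-copy gene. Divide by each donor's vehicle value and fit the curve.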